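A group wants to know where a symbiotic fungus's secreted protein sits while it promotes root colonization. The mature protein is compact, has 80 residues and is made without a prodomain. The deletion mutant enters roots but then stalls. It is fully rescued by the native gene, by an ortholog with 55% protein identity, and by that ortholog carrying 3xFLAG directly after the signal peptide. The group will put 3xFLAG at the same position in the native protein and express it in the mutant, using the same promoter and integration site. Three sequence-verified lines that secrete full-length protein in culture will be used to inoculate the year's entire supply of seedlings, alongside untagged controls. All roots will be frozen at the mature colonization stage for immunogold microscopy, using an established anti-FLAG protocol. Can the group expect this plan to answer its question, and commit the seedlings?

Several ordinary sources of failure are already covered. Rescue by the native gene ties the stall to the deletion, the shared promoter and integration site make an expression difference unlikely, and three verified lines guard against an odd transformant. Full-length protein in the culture medium shows that the tag permits secretion, while the untagged controls will reveal stray gold labelling.

None of that tells me whether the tagged native protein works. The evidence that this position tolerates a tag comes from the ortholog, which at 55% identity differs at about 36 of 80 residues. The 3xFLAG tag adds 22 residues, more than a quarter of the protein's length, and is strongly acidic. With no prodomain, I need not fear that it will be removed along with one, but it will sit directly against a small folded structure. The ortholog's amino terminus might point harmlessly into solution while the native one lies beside a binding surface or a basic patch. Their shared function makes tolerance more likely, yet a protein can be secreted perfectly well and still fail to bind its partner.

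What would happen if the tag did interfere? It is on the only copy of the protein, so all three lines would behave like the deletion mutant, entering roots and then stalling. At harvest, the tagged lines would offer no mature colonization to section. Any gold around the arrested hyphae would mark an inactive protein in a failed interaction, which cannot show where the working protein acts. Replicate lines would all share the defect, and the controls would expose it only after the year's seedlings were spent.

I think rescue is more likely than not, but I would not stake a year on it when a test costs a few plants and one colonization period. The group should hold back the main supply, inoculate a small batch with the tagged lines beside the mutant and the untagged rescued strain, and commit the rest once the tagged lines reach normal mature colonization.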